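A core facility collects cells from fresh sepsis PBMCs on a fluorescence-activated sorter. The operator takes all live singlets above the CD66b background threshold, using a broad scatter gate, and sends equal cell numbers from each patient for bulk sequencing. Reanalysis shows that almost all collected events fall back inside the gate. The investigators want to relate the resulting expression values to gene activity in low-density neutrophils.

Add CD14 to the sort panel and collect CD66b-high CD14⁻ cells separately from CD66b-low CD14⁺ cells. The reason follows from what a threshold accepts.

Suppose the tube receives G granulocytic cells, M weakly CD66b-positive monocytic cells and N negative cells. Like a bead, the gate accepts both positive types, so reported purity is (G + M)/(G + M + N). Granulocyte content is only G/(G + M + N). As N approaches zero, purity approaches 100% regardless of M.

Now neglect N and define f = M/(G + M). If each monocytic cell yields r times as much RNA as a granulocyte, the monocytic share of RNA is w = fr/(fr + 1 − f). Assuming f = 0.2 and r = 4 for illustration gives w = 0.5. A gene's measured abundance is then approximately w times its monocytic abundance plus (1 − w) times its granulocytic abundance. Equalizing cell numbers leaves w unchanged, whereas excluding CD14⁺ cells drives it toward zero.

Evidence for these cells is sparse and rests mainly on bead selection, so measure f for each patient on your own sorter.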